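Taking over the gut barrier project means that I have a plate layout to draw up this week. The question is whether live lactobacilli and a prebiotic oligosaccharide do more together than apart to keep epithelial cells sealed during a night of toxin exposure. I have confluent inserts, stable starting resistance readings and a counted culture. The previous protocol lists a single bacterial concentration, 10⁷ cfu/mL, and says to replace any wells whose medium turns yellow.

What I most need is a dose series, because the inherited concentration could be a hundredfold too high. The joint effect may be greatest around 10⁵ cfu/mL and gone once I exceed 10⁷. Support for that figure is thin, and some pairings don't protect at all, so my plate has to decide.

I'll lay out six tenfold levels, 10³ through 10⁸, using bacteria rinsed free of protective MRS. Each level gets wells with and without the oligosaccharide, which I'll keep below 10% protection by itself. Toxin follows after two hours of contact.

Next day I'll normalize every well to its starting TEER. On a scale where toxin alone is zero and toxin with 20% MRS is 100, I want the level at which the pair rises furthest above the sum of the single treatments. Then I'll reproduce it.

The yellow-medium rule has to go, since it could eliminate my best wells at around pH 5. I'll assess viability directly. Unchallenged resistance is no substitute for this series either, because too many bacteria can seem harmless until the toxin is added.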